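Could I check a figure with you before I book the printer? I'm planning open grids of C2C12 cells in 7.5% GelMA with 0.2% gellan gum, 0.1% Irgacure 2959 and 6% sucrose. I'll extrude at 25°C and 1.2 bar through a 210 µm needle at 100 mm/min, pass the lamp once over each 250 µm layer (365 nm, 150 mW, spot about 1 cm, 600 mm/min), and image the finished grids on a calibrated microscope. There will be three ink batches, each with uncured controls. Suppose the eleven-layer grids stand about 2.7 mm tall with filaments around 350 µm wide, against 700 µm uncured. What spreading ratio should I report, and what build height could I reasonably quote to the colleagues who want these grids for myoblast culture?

Let's put the geometry up first. Taking spreading ratio as filament width over needle bore, we have 350/210, or about 1.7, with curing, and 700/210, or about 3.3, without. Eleven layers at 250 µm should give 2.75 mm, so 2.7 mm is about 98% of the design height, with little sign of slumping.

Since these grids are for culture, we should ask whether repeated lamp passes could kill the bottom layers and make the useful height smaller than the measured one. Spreading 150 mW over a 1 cm spot gives roughly 190 mW/cm². At 10 mm per second, the lamp covers a point for about a second, delivering roughly 0.2 J/cm² per pass. The bottom layer sees eleven passes, so we reach about 2 J/cm² even with no shielding from above. At 365 nm with 0.1% Irgacure 2959, that is within the range ordinarily used to encapsulate cells. We would probably need several times more before expecting substantial killing, so cumulative exposure gives us no reason to cut the height.

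Next we might wonder whether 2.7 mm is too thick to feed. It could be for a solid block, but medium enters an open grid, and the centre of a 350 µm filament is only about 175 µm from its surface. Even where filaments stack at crossings, oxygen can enter from the sides. The pores would have to fuse shut for the full height to become the diffusion distance, and our images would show that.

We can therefore report a spreading ratio of about 1.7, against 3.3 uncured, stating that it is relative to the 210 µm bore. We can quote a build height of about 2.7 mm over eleven layers as the height demonstrated with these settings, which is reasonable for myoblast culture. Go ahead and book the printer.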